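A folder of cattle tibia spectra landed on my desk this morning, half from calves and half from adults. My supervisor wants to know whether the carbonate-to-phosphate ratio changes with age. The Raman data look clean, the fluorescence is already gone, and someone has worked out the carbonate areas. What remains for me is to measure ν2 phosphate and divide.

My denominator mustn't include the matrix shoulder at 380–410 cm⁻¹, or the less mineralised calf bone will look especially low in carbonate. Resting a baseline there would cost me genuine phosphate.

So I'll fit five non-negative Gaussians across 375–500 cm⁻¹. One stays near 392 cm⁻¹ to account for the organic signal. The remaining four start at 420, 430, 450 and 460 cm⁻¹, with width limits to stop them creeping under the shoulder. I'll total those four phosphate areas, set the organic one aside, and divide carbonate by that total.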